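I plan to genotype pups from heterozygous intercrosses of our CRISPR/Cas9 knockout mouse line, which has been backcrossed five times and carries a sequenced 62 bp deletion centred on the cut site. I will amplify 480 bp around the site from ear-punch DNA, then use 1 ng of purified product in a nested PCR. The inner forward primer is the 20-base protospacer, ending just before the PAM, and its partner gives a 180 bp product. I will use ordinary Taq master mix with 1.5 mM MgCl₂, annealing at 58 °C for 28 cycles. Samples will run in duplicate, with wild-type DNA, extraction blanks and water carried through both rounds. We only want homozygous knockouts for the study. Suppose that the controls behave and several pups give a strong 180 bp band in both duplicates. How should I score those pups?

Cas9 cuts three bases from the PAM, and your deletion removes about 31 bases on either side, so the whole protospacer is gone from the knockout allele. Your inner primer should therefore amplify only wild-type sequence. Is there any way that a homozygous knockout could still give this product? There would be if your line carried a tiny indel, since the primer could then sit on a nearly intact site and be extended despite the mismatch, although results differ between labs on how readily this happens. Your deletion leaves no part of that site, and chance priming elsewhere in a short, purified amplicon is very unlikely to give a strong band at 180 bp. Ordinary master mix and annealing at 58 °C are therefore adequate.

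A founder might carry a mixture of edited and unedited cells, but these pups inherit a sequenced allele that has passed through five backcrosses. Nested PCR is sensitive to stray DNA, which is why you carry extraction blanks and water through both rounds. Those are clean and the duplicates agree, so you have no sign of contamination.

Score the pups with a strong 180 bp band as carrying a wild-type allele and leave them out of the knockout group. They may be heterozygous or wild type, but your study does not need that distinction.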